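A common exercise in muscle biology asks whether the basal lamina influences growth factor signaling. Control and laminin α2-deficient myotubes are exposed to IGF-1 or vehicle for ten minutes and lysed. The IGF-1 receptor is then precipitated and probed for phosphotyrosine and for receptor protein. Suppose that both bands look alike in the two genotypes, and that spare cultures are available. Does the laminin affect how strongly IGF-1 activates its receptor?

Answering "no" would confuse equal net phosphorylation with equal activation. IGF-1 reaches only surface receptors, and matrix loss can change their number without changing the total.

Label parallel, unstimulated dishes with membrane-impermeable biotin, quench, lyse, and capture with streptavidin. Blot for S, the captured receptor divided by a stable surface control. Let R be vehicle-subtracted phospho/total and T be receptor in the input, and scale all three to control cells. Calculate R × T/S for each replicate. Report this index of activation per surface receptor alongside R and S.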